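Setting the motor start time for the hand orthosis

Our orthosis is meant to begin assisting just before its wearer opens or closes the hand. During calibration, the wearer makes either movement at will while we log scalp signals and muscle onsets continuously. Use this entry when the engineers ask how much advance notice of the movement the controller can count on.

1. Sample past-only windows at fixed intervals, including idle periods. Movement-aligned accuracy can rise early merely because signals relax slowly, promising notice the controller never gets.

2. Predict open, close or nothing within each candidate horizon, keeping natural frequencies, because the device faces those odds.

3. Quote only horizons where held-out log loss beats a signal-free model. Confirm with motors disconnected, since support comes from simple models.

4. Check aligned curves against simulations with matched dynamics and randomly gated movements, because label shuffling cannot reveal ramps caused by persistence.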